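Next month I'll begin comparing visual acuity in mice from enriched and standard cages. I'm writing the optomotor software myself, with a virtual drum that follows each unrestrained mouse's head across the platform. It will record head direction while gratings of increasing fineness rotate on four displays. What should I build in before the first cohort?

Build in a low-pass filter for the drum's position, such as a 20-frame rolling mean, keeping rotation and scored direction separate. Try it on live mice, working up from shorter windows until movements and drum shifts no longer chase each other.

A drum that follows too fast makes mice look agitated, sometimes starting exactly that chase. They are probably startled by the quick displacement, although erroneous tracker jumps may be what matters. Filtering ends the chase, though better tracking might serve equally well. Run both housing groups with the briefest window that stops it.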